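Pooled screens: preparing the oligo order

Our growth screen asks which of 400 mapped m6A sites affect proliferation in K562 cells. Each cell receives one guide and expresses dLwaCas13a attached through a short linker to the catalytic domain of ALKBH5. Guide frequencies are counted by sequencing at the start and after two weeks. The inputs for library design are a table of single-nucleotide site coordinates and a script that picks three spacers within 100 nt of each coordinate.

An unmodified run could label important sites dispensable, because most guides would probably never demethylate them.

1. Require every 28-nt target window to contain its methylated adenosine. Although ALKBH5 favours single-stranded RNA, this fusion can fail with immediately adjacent guides, whatever distances other editors tolerate.
2. Reverse-complement positions −14 to +13 and two shifted, overlapping windows, checking uniqueness. Several are needed because the best position is unknown.
3. Label flanking guides as likely negatives. Support for the boundary is limited, so check both classes by SELECT at a few sites before ordering.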